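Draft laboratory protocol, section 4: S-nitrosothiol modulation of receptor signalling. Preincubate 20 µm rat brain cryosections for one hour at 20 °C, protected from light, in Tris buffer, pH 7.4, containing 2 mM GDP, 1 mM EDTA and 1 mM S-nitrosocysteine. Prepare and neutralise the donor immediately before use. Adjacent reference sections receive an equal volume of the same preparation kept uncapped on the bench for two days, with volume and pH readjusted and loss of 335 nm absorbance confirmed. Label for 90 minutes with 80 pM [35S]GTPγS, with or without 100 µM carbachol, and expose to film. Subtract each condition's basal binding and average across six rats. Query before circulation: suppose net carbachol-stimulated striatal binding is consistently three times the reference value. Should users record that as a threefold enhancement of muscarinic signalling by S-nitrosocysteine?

A threefold ratio can arise from a raised numerator or a lowered denominator, so both arms need examining. On the treated side, premature donor loss is limited by fresh preparation, darkness and EDTA, and would tend to shrink an effect anyway. Acid carried over from synthesis is dealt with by neutralisation. Adjacent sections and six rats make anatomical variation an unlikely source of a consistent difference, while subtracting each condition's own basal binding removes a simple additive shift. Film has a limited linear range, but that is a matter of routine calibration, and saturation would tend to compress the stronger signal.

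The reference is less secure. Loss of absorbance at 335 nm shows that the S-nitroso group has gone, but does not show that what remains is inert. Decomposition in air yields mainly cystine and nitrite, with some nitrate, so 1 mM donor could leave up to 0.5 mM cystine. Nitrite is fairly unreactive at pH 7.4, but cystine can exchange with protein thiols, and receptor coupling to G proteins is sensitive to thiol modification. The sections are exposed for an hour with no reducing agent listed. Readjusting volume and pH does not remove these products, and the fresh arm need not contain them at the same concentration.

The aged preparation could therefore depress the carbachol response. If it lowered that response to a third of normal while fresh donor did nothing, the result would be exactly the one supposed, and it would reproduce in every rat. Such inhibition is only a risk, and real enhancement is entirely plausible. However, the protocol contains no untreated response against which to tell them apart.

Users should record the result as threefold net carbachol-stimulated binding relative to decomposed donor, since the design clearly cannot establish more. Before circulation, add adjacent sections preincubated in buffer alone, labelled with and without carbachol and exposed on the same film. If these match the aged reference, a threefold enhancement of muscarinic G protein activation is justified. If they differ, the effect of fresh donor should be reported against buffer.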